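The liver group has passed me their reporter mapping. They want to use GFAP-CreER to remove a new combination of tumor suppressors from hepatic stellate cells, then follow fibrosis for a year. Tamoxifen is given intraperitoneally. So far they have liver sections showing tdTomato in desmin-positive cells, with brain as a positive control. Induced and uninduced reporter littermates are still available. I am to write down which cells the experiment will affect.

Normally I would stain for lineages known to express GFAP, but that leaves endothelium unidentified. The tamoxifen reaches skin too, where GFAP-CreER can recombine in a small share of endothelial cells. Those few can give almost every mouse angiosarcoma after combined Pten, Trp53 and Ptpn12 loss, while the first two losses alone give no warning. The evidence is from one line, so ours needs its own count.

I will add CD31 throughout the organ survey, including mediastinum, and put head, paw and perianal skin first. Even if a tissue looks blank, I will section it, locate vessels and then inspect them for tdTomato. Confocal stacks with ERG should separate endothelium from the cells wrapped around it, and PROX1 will distinguish skin lymphatics.

I will report labeled cells per endothelial cell at each site, against uninduced controls. Excluding 0.1% requires about 3,000 cells with no positives, spread over animals and sections. Confirmed labeling would prompt a CD31/Cre co-stain and regular checks for dark skin lesions, though it would not prove tumors will follow.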